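A treatment can ruin a specimen and still spare the small feature that an assay detects.

Spiders kept for years in 95% ethanol at room temperature seem hopeless sources of RNA. They can nevertheless yield thousands of coding sequences, probably because dehydration slows decay and overlapping fragments suffice to reconstruct a gene.

Likewise, collagenase chops up collagen IV when the thin sheets supporting tissues are dissolved for mass spectrometry. That protein still gives one of the largest signals, probably from end regions that the enzyme cannot cut.

Exercise.

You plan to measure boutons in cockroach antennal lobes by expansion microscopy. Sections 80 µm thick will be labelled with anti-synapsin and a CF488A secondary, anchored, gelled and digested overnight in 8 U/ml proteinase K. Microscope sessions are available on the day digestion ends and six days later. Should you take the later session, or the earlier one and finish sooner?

Solution. The early session treats digestion as the end of any chance to label, although fragments may be enough, as with the spider RNA and collagen. Here the useful fragments would be epitopes or pieces of primary antibody tethered to the gel. Leaving them unused could make faint boutons look undersized.

Take the later session and stain again. Honeybee sections can gain substantial signal this way despite overnight digestion, and cockroach may too. Remove the protease with PBS, repeat the original primary incubation, wash, and give secondary at 1:250 for two days at 4 °C before expanding. Confirm the benefit against once-stained and no-primary gels from the same brain, imaged at matched settings and depths.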